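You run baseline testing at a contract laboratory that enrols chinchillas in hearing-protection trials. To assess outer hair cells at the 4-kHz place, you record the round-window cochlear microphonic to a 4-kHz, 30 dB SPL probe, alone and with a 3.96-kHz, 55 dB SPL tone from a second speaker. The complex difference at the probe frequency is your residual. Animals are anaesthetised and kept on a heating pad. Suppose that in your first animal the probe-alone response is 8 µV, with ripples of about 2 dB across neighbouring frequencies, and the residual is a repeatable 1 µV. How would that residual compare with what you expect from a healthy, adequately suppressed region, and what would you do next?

We should first ask how much of the 8 µV could come from the 4-kHz place at all. A round-window electrode favours nearby basal hair cells, which respond almost linearly and in phase at this frequency. The contribution from the 4-kHz peak is more distant and partly cancels itself because phase changes rapidly there. Our suppressor acts mainly on that contribution, so most of the total should survive even in a healthy ear.

The ripples give us a rough independent estimate. If they arise from a delayed local component beating against the basal one, 2 dB from peak to trough means their sum is about 1.26 times their difference. The local component is then about 11 or 12 percent of the basal one, or roughly 0.9 µV. Since we subtract complex responses, removing it completely should give a residual of that size whatever its phase.

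Could damaged hair cells or a weak suppressor give us the same number? If we were removing only a small part of a much larger local component, say 4 µV, we would expect ripples approaching 10 dB. A suppressor this close in frequency and 25 dB above the probe should also be effective. Substantial local damage would tend to erase both ripples and residual, although their agreement cannot exclude mild loss, which would shrink them together.

We might also suspect an artificial residual, but random noise would not repeat, separate speakers minimise transducer intermodulation, and linear electrical pickup cancels in the subtraction. The heating pad makes drift from cooling less likely, and nothing here points to it.

We should read 1 µV as about what a healthy, adequately suppressed region would give, close to the 0.9 µV implied by the ripples. We can be fairly confident of that, so we record it as this animal's baseline and continue testing with the same settings.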